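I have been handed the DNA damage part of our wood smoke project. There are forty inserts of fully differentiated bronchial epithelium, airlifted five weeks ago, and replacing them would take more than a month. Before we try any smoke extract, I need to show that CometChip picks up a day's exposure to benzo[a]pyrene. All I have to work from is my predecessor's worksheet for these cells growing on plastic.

I need hydroxyurea and cytarabine to trap adduct repair as breaks, but the monolayer amounts, 1 mM and 10 µM, would raise damage in my differentiated controls and crowd the signal. I'll center a pilot on 0.25 mM and 2.5 µM, supplied basally throughout, and include zero, half, double and quadruple those amounts. Each level gets vehicle or about 0.57 µg/cm² apical benzo[a]pyrene. I want a clear response, healthy tissue and controls near 20% tail DNA. That starting point has thin support, so my own pilot decides.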